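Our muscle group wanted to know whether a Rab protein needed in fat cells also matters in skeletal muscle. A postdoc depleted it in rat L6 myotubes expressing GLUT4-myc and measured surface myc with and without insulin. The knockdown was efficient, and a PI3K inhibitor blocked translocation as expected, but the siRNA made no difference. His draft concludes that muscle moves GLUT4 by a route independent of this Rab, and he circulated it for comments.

The draft claims a tissue difference when the difference could lie in the reporter. Tagged GLUT4 can retain inhibitor sensitivity yet barely register knockdowns that affect the endogenous transporter. That evidence comes from a single adipocyte construct, so the risk in muscle needs testing.

He should repeat the depletion in L6 myotubes lacking the construct. The extracellular GLUT4 antibodies used for adipocytes cannot be counted on in these cells. He should therefore blot plasma membrane fractions for native GLUT4, confirm that he can detect an insulin response, and support the result with glucose uptake.

To rely on the tagged line in future, he should compare about ten regulator knockdowns in both lines at similar depletion, with surface transferrin receptor as a shared endogenous cargo. He should divide by non-targeting values and regress tagged-line responses on parental ones. Slopes near one with little excess scatter would justify the assay, while flattening confined to GLUT4 would point to the reporter.

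For now, the paper can say only that GLUT4-myc translocation was unchanged.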